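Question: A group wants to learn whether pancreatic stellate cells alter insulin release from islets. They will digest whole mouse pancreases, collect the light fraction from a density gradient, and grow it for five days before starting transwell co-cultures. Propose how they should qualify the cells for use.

Model answer: A function will be assigned to whatever passes the identity test. Such tests often admit material that nobody thought to exclude, whose behaviour is then attributed to the target. Brain astrocytes sorted generously on the marker ACSA-2, for example, appear to express neuronal and vascular genes because dim contaminants are collected too.

Here the customary marker is retinoid, and the passenger is mesothelium from the pancreatic surface. Any effect it has on insulin would be misreported as a stellate effect.

Retinoid, lipid-droplet, FABP4, EPCAM and CD45 checks can all pass with roughly one-third mesothelium, although the typical share is uncertain. The group should measure it directly on day five, using GPM6A staining and Msln and Upk1b qPCR against the fibroblast markers SCA1 and Dpt. If it is appreciable, they should sort retinoid-positive, F4/80-negative, SCA1-positive cells and confirm depletion before adding islets.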